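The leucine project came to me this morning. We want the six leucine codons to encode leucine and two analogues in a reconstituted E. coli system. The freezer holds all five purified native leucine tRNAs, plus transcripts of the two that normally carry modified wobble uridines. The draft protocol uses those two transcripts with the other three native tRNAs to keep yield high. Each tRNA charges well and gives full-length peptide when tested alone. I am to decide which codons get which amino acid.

Testing a tRNA alone tells me that it can read a codon, but I need to know which tRNA wins when all are present. The draft pits two weak transcripts against three strong native tRNAs. A native tRNA can invade a transcript's codon despite a mismatch, probably because its modifications improve interactions with the ribosome and EF-Tu. I would expect much of the sharing of a fully native set to remain.

The main change, then, is to make all five as transcripts. I will also use hyperaccurate S12 ribosomes, because even transcripts can steal codons on ordinary ones. Those ribosomes would not rescue the draft. With the anticodon base written first, they reject third-position G:A but still admit C:A, so the A-ending codons need the closest watch.

My bench plan has five steps.

1. I will charge each transcript separately with a different leucine isotopologue.
2. I will pool them, derivatize a sample, digest it with nuclease P1 and confirm by mass spectrometry that the charged species are equally abundant.
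3. I will translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C, omitting free leucine and its synthetase to prevent recharging.
4. I will subtract natural isotope overlap for peptides within four daltons, then divide each corrected intensity by the sum for all competitors to get that tRNA's share.
5. I will assign each codon to its dominant reader and check the product mass from a template combining those codons.

The analogues may upset the balance, so I will recheck fidelity with them at 10–15 µM per tRNA, raising any loser toward 30 µM. Yield may be only 20–30% of canonical translation. Evidence on hybrids is thin, so any hybrid we still want must go through the same assay.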